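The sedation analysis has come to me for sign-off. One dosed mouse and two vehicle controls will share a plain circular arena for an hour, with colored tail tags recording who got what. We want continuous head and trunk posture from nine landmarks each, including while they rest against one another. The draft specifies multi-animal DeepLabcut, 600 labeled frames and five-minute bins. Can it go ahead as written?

Although this isn't a social experiment, it still needs individual measurements from bodies in a heap. A program that must bundle detected points into individuals, and carry those bundles between frames, tends to shed points when bodies merge. The likely reason is that ownership becomes uncertain.

If the dosed mouse spends its drowsiest minutes lying against the others, those are the minutes I'll lose. Swaps would also mix its posture with a control's. Both errors would make the drug look weaker. I could raise the labeling budget, but that is known to do little for this problem.

So I'll amend the draft. We have a constant, tagged group with nowhere to hide, and there a single-animal project can deliver more correct keypoints during contact. I need `multianimal=False` and 27 parts, one for each pairing of tag color and landmark, with three unconnected skeletons. I'll label every mouse by its tag, include many resting piles, and add about 200 frames a round until held-out accuracy settles.

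Before signing, I'll score unseen crowded and uncrowded clips against all my hand-labeled points, so that omissions count. I'll also flag implausible body lengths, since a misplaced point could pass for a sedated sprawl.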